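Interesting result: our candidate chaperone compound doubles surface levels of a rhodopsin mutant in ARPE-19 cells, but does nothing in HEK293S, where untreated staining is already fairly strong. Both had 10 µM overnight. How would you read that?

My best bet is that HEK293S leaves little room for rescue. Protein-production lines can make a defective receptor look normal, possibly by folding it better. Strong untreated staining suggests that those cells already export the mutant reasonably well, while ARPE-19 cells retain more of it. Alternatively, high expression may give a bright signal even though only a small fraction escapes, and saturate either the export machinery or your detection.

To separate these, run wild type and mutant in both lines, with vehicle or compound, and measure surface and total rhodopsin, ideally by flow cytometry. Include 5 to 10 µM 9-cis-retinal as a positive control, handled under dim red light and incubated in the dark. If the mutant's surface fraction is already near wild type in HEK293S, you have a biological ceiling. If it is low, try three to tenfold less DNA or inducer, and check that the signal is in the linear range.

If retinal works in HEK293S and your compound doesn't, exposure becomes the better explanation. Match the serum concentration, since binding reduces free compound, and try roughly 0.3 to 30 µM with a viability readout. Add it as expression begins, because chaperones mostly help newly made protein.

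I would also check what the doubling in ARPE-19 represents. A higher surface fraction with more Endo H resistant protein supports improved trafficking, whereas similar increases in total mutant, wild type and a coexpressed GFP suggest a general expression effect. If your HEK293S cells are the GnTI-deficient version, Endo H won't report maturation there, because even surface rhodopsin stays sensitive.

If the ceiling holds, use ARPE-19 as your main assay and confirm the defect and its rescue in a second non-production line, ideally photoreceptor-derived. HEK293S may still be useful with a more severely retained mutant.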